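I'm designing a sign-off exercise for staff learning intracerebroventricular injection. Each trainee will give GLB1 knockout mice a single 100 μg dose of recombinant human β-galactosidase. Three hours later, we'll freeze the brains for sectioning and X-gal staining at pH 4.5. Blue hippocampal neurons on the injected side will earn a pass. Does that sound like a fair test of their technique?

You would fail people who injected correctly. At 3 hours, and still at 24, the color lies around vessel-like structures. Hippocampal neurons stain at 48 hours. This is a qualitative impression from sections, and its consistency between mice is uncertain, so have an experienced injector verify it. Collect two or three dosed knockouts apiece at 24 and 48 hours, then stain them side by side with a neuronal marker and both wild-type and undosed knockout controls. Once that confirms the timing, grade trainees on brains taken at 48 hours.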